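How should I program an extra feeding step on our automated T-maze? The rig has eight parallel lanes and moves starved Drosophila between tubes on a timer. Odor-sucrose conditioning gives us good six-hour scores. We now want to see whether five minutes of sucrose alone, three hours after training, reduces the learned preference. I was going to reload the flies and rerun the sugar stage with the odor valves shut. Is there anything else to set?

**Best answer:** Do that step off the rig. Sucrose in maze tubes leaves the memory intact, so you could miss the effect entirely. Tip the flies into housing-type agar vials lined with dried sucrose paper for the five minutes, alongside plain-paper controls. Add no scent, since a novel odor protects the memory even there. This isn't about escaping the training context, as vials also work for vial-trained flies. The cause is unknown and the evidence comes from one lab, so check any automated substitute side by side with housing vials.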